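A fly larva's gut, examined a day after the trafficking protein dynamin is blocked, holds few fat droplets, suggesting that fat export is unharmed. Yet at six hours it is loaded with retained fat. Uptake possibly fails later and empties the store. In general, slower consequences of a perturbation can remove the evidence of faster ones.

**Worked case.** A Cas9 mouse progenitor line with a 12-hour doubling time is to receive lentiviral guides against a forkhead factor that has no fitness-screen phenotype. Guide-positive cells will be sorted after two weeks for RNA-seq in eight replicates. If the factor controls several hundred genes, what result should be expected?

Target expression corresponds to the stored fat, and the fortnight to the day-long block. The slower process could be compensation or, unlike in the gut, replacement by cells retaining function. Few genes may differ, and tight replicates would make that undercount convincing.

In these pools, an extensive response on days 3–5 can be undetectable from about day 7, regardless of sorting or a negative fitness screen. Because this is not seen everywhere, verify it by sampling days 2, 3, 4, 5 and 7, tracking frameshifts to detect replacement. Failing that, harvest on day 4, or day 2 for an essential factor. A negative at two weeks remains inconclusive without earlier samples.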